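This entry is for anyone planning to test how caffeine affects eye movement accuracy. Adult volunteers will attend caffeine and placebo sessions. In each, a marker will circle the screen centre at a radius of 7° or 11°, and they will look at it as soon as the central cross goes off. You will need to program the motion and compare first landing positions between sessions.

1. Start with a ceiling of 20°/s, because undershoot appears to follow linear speed. The attentional tracking limit of about 2 revolutions per second (rev/s) is too generous: at that rate on a 12° orbit, saccades lose nearly half their amplitude without any drug.

2. Program each rate as speed divided by 2π times the radius, because wider orbits cover more distance per turn. This gives 0.45 rev/s at 7° and 0.29 at 11°.

3. Mix stationary markers into every session, so that each has its own baseline for peak velocity and gain (amplitude divided by radius).

4. Remove the marker at saccade onset to limit adaptation. Keep short saccades, or you will conceal the shortfall.

5. Pilot around the ceiling at both radii, once with equal linear speeds and once with equal rates, as rate plus radius predicts undershoot almost as well. Use separate ceilings unless gain is acceptable and agrees at equal linear speeds.

6. Report caffeine's effects on gain and direction separately, because direction can lag and scatter even when amplitude is acceptable.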